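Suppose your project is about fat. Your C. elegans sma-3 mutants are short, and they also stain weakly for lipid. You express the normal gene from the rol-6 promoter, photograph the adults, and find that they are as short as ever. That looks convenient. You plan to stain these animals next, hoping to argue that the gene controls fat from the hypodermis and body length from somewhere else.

Now, half of that argument rests on a negative result, so how much can it bear? Very little. Collagen promoters, meaning rol-6 and dpy-7 here, can be demonstrably active in the hypodermis and yet leave a Smad mutant short. You could be mistaking a property of your promoter for a division of labor between tissues.

So before you stain, remake the construct with elt-3, and expect partial rescue. Put the same cassette behind its own promoter to see what is achievable. Then, and please remember this one, express it in the pharynx using myo-2 plus marg-1, both with and without your failed plasmid. If adding that plasmid makes the worms longer, the hypodermis probably contributes to length after all.

Start several lines from glowing larvae. Measure synchronized animals at 20°C, four days after egg laying and again at five, when the slower siblings have matured. Divide the transgenic mean by the sibling mean, subtract one, and multiply by a hundred.

Labs don't all agree on these promoters, particularly dpy-7, so compare them yourselves before building a story on one.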